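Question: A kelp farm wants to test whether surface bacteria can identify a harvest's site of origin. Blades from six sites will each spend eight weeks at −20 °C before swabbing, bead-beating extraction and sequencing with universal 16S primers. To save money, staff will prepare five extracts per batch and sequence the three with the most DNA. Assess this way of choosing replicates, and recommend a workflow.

Model answer: Storage might be expected to confound the sites, but all blades are frozen for the same time. The weakness is that samples are ranked by a total to which both target and host contribute. If collection can damage the host, the largest totals may simply mark the roughest handling.

Swabs injure kelp surface cells, which probably explains their heavier load of chloroplast reads. The richest extracts may thus hold the most algal DNA, perhaps with inhibitors such as alginate. Staff could be selecting their worst replicates, and might conclude from sparse, erratic profiles that sites have no bacterial signature.

They should change recovery before choosing replicates. Even with frozen blades, washing can lower the chloroplast share. Shake 1.5–5 g in sterile phosphate-buffered saline with 1% detergent–enzyme biofilm remover for two hours at 25 °C and 180 rpm. Centrifuge for 15 minutes at 300 × g, transfer the supernatant, and pellet it for 10 minutes at 10,000 × g and 4 °C. Bead-beating kits tend to bring more chloroplast DNA along, so try QIAamp Fast DNA Stool first.

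For kelp, freedom from inhibitors matters more than concentration, and barely measurable extracts can sequence well. Assign three replicates in advance, and amplify each undiluted and at tenfold and hundredfold dilution. Purify further if only the dilutions work, then sequence all three alongside reagent blanks, whatever their yield.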